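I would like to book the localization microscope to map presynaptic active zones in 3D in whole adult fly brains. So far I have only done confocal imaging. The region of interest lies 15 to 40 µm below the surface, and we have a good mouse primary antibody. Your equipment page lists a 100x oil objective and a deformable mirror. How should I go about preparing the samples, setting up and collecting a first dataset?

I'd start with single-colour astigmatic dSTORM using Alexa Fluor 647, at about 15 µm, then work deeper. Book a half day with staff help for the mirror.

Fix dissected brains in 4% formaldehyde for 20 to 30 minutes, or as in your confocal protocol. Block in 5% goat serum with 0.3% Triton in PBS. Give the primary two days at 4 °C at your confocal dilution, then an anti-mouse F(ab')2 secondary two days at about 1:500. Wash extensively, postfix for 10 minutes and confirm penetration by confocal.

Stick brains to a poly-L-lysine coated #1.5H coverslip, target side against the glass, with spacers to prevent squashing. Equilibrate and seal in fresh glucose oxidase and catalase buffer with glucose and 50 to 100 mM MEA at pH 8. Including around 50% glycerol reduces index mismatch, but test the blinking.

Find your region at low power, correct the mirror at that depth, then add astigmatism, which encodes z in spot shape. Use more as you go deeper, since spherical aberration left after correction makes spots rounder and compresses z. Ask staff beforehand to simulate the amplitudes that keep the calibration curve constant from 15 to 40 µm in your buffer. Check that spots elongate in perpendicular directions above and below focus, and that known stage steps, scaled for focal shift, read correctly.

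Illuminate a small field at several kW/cm² until blinks separate, then record 30,000 to 50,000 frames at 20 ms, adding 405 nm light as they thin out. Correct drift by cross-correlation.

If your antibody is nc82, rings roughly 200 to 400 nm across indicate good lateral resolution. If background overwhelms deeper regions, switch to 10 µm cryosections.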